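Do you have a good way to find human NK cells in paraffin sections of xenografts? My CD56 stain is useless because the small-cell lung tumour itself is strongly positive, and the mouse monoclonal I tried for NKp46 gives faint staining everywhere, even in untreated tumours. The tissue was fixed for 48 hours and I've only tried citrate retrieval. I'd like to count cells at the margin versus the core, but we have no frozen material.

I would use a rabbit monoclonal against human CD45, such as clone D9M8I. If you gave purified NK cells to immunodeficient mice, they should be virtually the only human leukocytes present, and small-cell tumours are CD45 negative. Stain an adjacent section for CD3 to check for T cells, choosing an antibody validated for this purpose, since those against cytoplasmic CD3 epsilon can also label activated NK cells.

Your NKp46 haze is probably the anti-mouse secondary binding mouse immunoglobulin or Fc receptors, or simply too much primary. Run a slide without primary. If the haze persists, it comes from detection, and a rabbit primary with an anti-rabbit polymer or a mouse-on-mouse kit should help. If it disappears, titrate the antibody and check that it is validated for paraffin.

Fixation for 48 hours is usually fine. Cut fresh 4 micron sections and try Tris-EDTA at pH 9 for 20 minutes at 95 to 100°C. Block with 3% peroxide for 10 minutes and 5% goat serum for 30 minutes, then try three dilutions around the supplier's recommendation overnight at 4°C. Include human tonsil as a positive control and untreated tumour as a negative. A fixed, embedded pellet of your own NK cells is especially useful for telling a failed stain from poor infiltration.

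If the mice received PBMCs or were humanised, CD45 is not enough. Use a paraffin-validated rabbit NKp46 antibody, with tyramide amplification if it is weak, or fall back on RNAscope for human NCR1 or GNLY, paired with a T cell marker. Granzyme B is useful support but varies with activation. Avoid CD57, which these tumours often express.

For counting, scan whole sections into QuPath, outline the tumour, and define the margin beforehand, for example 200 to 500 microns either side of the edge depending on tumour size. Exclude necrosis and report cells per square millimetre from about three levels per tumour, scored blind. Cores often contain very few NK cells, so count the whole area.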